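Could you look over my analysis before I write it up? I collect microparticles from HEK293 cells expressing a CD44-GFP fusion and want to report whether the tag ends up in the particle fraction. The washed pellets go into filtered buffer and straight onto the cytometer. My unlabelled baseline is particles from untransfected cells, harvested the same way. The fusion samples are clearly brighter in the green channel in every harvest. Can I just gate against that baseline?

Gating against an unlabelled sample is standard, and its weakness appears with antibody staining: antibodies can stick to particles that lack their target. That situation requires the same antibody on identically prepared particles from antigen-negative cells.

Your pellets, however, go straight from buffer into the instrument. The fluorescence comes from GFP, and there is no antibody to stick, so go ahead. Keep acquisition settings and particle concentrations matched, set the gate on your baseline, and report the green shift and the fraction of detected events that are GFP-positive.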